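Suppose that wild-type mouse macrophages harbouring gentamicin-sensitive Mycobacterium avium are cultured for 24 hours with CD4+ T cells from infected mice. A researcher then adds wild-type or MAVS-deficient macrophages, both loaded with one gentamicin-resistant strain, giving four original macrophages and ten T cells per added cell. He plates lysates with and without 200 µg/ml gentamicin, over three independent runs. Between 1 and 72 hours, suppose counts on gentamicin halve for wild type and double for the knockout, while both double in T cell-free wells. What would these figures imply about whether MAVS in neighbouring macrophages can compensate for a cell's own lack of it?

The gentamicin plates report on bacteria brought in by the added macrophages, while the original wild-type cells supply the potential help. If that help compensated fully, resistant counts should fall similarly whichever genotype was added.

One concern is that the resistance marker alters intracellular fitness. However, both genotypes carry the same strain, so any general cost is shared. To create this result, the marker would have to act differently according to both MAVS status and the presence of T cells, which is unlikely. The strain also doubles equally in both genotypes without T cells and remains susceptible to control in wild-type cells. Selection occurs only on the plates, so the antibiotic does not influence the co-culture.

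Bacteria could also escape from added cells and enter their more numerous wild-type neighbours. That would pull the two groups together and mimic rescue. It cannot readily explain a fourfold separation, with the knockout growing just as it does without T cells.

The figures therefore imply that neighbouring MAVS does not detectably compensate under these conditions. T cells reduce the final burden about fourfold in added wild-type macrophages but give no net benefit in knockouts, despite a fourfold excess of infected wild-type cells and a day of prior contact with the T cells. MAVS is needed in the infected macrophage itself for this T cell-dependent control. The data leave open whether the defect lies in engaging T cells or in responding to their signals.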